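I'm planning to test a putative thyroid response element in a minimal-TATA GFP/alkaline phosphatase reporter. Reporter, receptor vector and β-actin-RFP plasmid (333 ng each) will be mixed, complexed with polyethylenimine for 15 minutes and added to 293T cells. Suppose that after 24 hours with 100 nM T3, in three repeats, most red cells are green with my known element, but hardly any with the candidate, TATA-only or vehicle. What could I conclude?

A red cell that stays non-green is informative only if it also received the reporter and receptor, so co-delivery comes first. For a plasmid of roughly 6 kb, 333 ng is about 5 × 10¹⁰ copies, or around 100,000 of each plasmid per cell in a well of a few hundred thousand cells. Only a small fraction reaches nuclei, but the plasmids are mixed before complexing, each particle typically carries several or more, and cells take up many particles. Red cells lacking reporter should therefore be a minority. To explain the result, nearly all would have to lack it, whereas the known element shows that most receive both partners under the same procedure. Only a faulty candidate DNA preparation would escape that control, and sequence and concentration checks address this.

Hormone supply and timing are also adequate. At 100 nM, T3 is roughly a hundred to a thousand times the receptor's dissociation constant, leaving ample margin for serum binding. GFP matures within about an hour, and the known element confirms that 24 hours suffices. Scoring cells as green or not could still miss weak induction, which a quantitative phosphatase assay would detect more readily.

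The supported conclusion is that the candidate has little or no T3-dependent activating ability in this construct, with this receptor, in 293T cells, while the assay itself works. This does not exclude a weak element, or one that needs its native flanking sequence, another receptor isoform or tissue-specific cofactors.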